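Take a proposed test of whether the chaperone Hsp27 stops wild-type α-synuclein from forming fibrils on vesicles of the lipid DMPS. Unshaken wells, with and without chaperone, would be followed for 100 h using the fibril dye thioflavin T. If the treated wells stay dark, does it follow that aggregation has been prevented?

Signal above background is roughly fibril mass so far multiplied by brightness per unit mass. Darkness at 100 h therefore fits prevention, delay or dim fibrils.

Delay is real on DMPS: without chaperone, the G51D variant stays flat for a week, then reaches around 50 or more times wild type's signal by 400 h. Whether chaperone-treated wells surge remains open, but stopping early would hide it.

To separate these possibilities, read for 400 h alongside G51D, troubleshooting if it never rises. Claim prevention over that period only if fibrils are absent and the protein remains soluble.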